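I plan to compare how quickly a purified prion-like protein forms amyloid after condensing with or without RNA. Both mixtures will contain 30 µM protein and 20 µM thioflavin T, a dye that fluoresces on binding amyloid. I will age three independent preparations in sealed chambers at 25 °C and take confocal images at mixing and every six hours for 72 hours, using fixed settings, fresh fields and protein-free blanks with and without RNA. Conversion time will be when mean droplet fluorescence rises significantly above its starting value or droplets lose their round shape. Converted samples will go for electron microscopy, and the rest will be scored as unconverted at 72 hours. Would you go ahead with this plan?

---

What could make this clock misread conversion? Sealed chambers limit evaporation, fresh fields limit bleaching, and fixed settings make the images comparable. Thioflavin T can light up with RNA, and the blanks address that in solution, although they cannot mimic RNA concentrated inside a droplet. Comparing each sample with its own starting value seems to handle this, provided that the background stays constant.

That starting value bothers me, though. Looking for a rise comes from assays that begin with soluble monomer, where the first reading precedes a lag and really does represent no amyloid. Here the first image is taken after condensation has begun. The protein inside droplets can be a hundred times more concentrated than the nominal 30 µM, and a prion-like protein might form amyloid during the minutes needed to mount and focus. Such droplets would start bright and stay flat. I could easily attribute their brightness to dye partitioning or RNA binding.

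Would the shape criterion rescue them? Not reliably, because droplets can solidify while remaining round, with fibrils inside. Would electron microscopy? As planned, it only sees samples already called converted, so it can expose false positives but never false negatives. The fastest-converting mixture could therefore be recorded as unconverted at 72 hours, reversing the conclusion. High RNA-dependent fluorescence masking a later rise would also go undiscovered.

Would slow conversion be any more visible? Thioflavin T glows when its rotation is hindered, so a viscous droplet that concentrates dye can be bright without amyloid, and fibrils may add little to that background. Fibrils could also grow outward or in solution, fed by the droplets. A droplet that loses half its protein at constant density shrinks only about a fifth in diameter, with no need to change its brightness or shape, and fresh fields would hide that shrinkage. There is thus a real risk that droplets look the same for 72 hours while the sample converts. Endpoint grids would expose that, but would give no rate.

I would therefore replace the imaging clock with whole-sample fluorescence, which collects signal from dye-binding fibrils wherever they form. Read both mixtures in a sealed plate at 25 °C every 15 minutes from mixing, subtract the matching blanks, and compare the times to halfway between the initial signal and the plateau across your three preparations.

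Send fresh and aged samples from both mixtures for electron microscopy, whatever the droplets look like. The fresh grids settle whether fibrils preceded the first reading, and the aged grids show whether a rise reflects fibrils or a flat curve conceals them. Keep the confocal images only to document condensation and morphology.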